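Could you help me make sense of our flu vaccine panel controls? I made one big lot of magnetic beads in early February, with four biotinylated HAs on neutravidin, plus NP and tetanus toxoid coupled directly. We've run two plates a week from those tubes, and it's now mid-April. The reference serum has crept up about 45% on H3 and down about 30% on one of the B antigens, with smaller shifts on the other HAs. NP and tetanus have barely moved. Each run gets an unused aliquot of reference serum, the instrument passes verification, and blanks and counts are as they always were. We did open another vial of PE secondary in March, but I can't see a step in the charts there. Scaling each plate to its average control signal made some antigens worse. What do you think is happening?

My best bet is that the neutravidin-loaded HA beads are changing in storage, assuming they've been in the fridge. Weeks at 4°C can push signals up or down for less stable antigens, especially biotinylated ones. Gradual drift with stable NP and tetanus argues against the secondary, serum or reader.

HA may be unfolding or shedding, which can expose epitopes on one strain and remove them on another. If the regions are stored mixed, it could also be migrating between beads, since the attachment is noncovalent.

Load a small fresh batch and run it beside the old beads with your reference and about ten sera. Include strain-specific monoclonals or ferret antisera, each in its own well with a suitable secondary. Staining of the wrong region only in the old set shows migration. Reduced binding of a conformation-sensitive antibody, with anti-tag signal preserved, suggests unfolding, while loss of both suggests shedding.

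For future runs, load each HA separately, block with free biotin and wash well. Immediately freeze single-use aliquots of each region at -80°C in PBS with 0.1% BSA, 0.02% Tween-20 and 0.05% azide. Thaw and pool on the day, and don't refreeze. Magnetic beads generally tolerate one freeze-thaw, even with avidin-captured antigen, but check yours against unfrozen beads the next day, looking for reference curves that agree within about 10% CV. Allow up to six months frozen or one month refrigerated, and keep charting, as those limits are approximate. If an HA freezes badly, load it weekly from frozen protein aliquots or validate direct coupling.

Drop the plate-average scaling, because one factor can't correct opposite trends. Normalizing each antigen to its own reference may rescue existing data if the ten sera shift in proportion. If they don't, or HA has migrated, the affected samples need rerunning.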